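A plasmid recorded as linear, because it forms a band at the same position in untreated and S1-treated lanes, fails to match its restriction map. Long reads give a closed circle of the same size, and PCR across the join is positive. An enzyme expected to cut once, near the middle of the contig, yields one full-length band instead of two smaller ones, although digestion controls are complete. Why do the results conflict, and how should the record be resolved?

The plasmid is almost certainly circular, and the original gel was overinterpreted. One cut in a circle gives one full-length molecule, whereas a central cut in a linear plasmid gives two pieces. The digest therefore agrees with the long reads and the junction PCR, and the middle of the contig has no physical significance because a circular sequence starts at an arbitrary point.

The likeliest source of the untreated band is breakage during plug preparation or storage. A single double-strand break anywhere in a circle produces a full-length linear molecule that runs exactly with the S1 product, while large intact circles stay in the well or migrate anomalously. Less likely, a separate linear plasmid of similar size supplies that band, or a supercoiled form happens to run there under those pulse conditions.

To distinguish these, make fresh plugs with prompt, thorough proteinase K lysis and store them in EDTA. Run untreated, S1-treated and singly cut samples beside a double digest with a second single cutter, then blot with a probe from the contig. Broken circles are indicated by an untreated band that weakens with better preparation, with signal moving from the well into the band after S1. A stained band that persists without hybridizing suggests a second plasmid, and one that shifts against linear markers when pulse times change suggests supercoiled DNA.

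The double digest also closes the remaining loophole, that the first site is absent or methylated and the full-length band is simply uncut. A circle gives two fragments of predicted size, while a linear molecule with fixed ends gives three. Check too that individual reads span the join with substantial unique sequence on both sides and no drop in coverage, since terminal repeats can cause false closure.

If those checks agree, amend the record to circular and redraw the map. Keep the original gel, noting that comigration in untreated and S1 lanes did not establish linearity.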